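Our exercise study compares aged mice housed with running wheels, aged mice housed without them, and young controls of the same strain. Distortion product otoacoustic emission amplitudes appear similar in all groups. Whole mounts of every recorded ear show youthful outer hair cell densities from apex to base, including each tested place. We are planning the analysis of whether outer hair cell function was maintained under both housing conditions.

The counts already cover the apex and every tested place in the recorded ears. Without them, nearly youthful emissions in old mice could conceal the loss of roughly half to three quarters of the local outer hair cells, particularly at low and middle frequencies. These ears have their cells, so the standard analysis applies. We will compare amplitudes by group and frequency, with mouse as a random effect, and report confidence intervals. If those exclude a meaningful decline, we will conclude that outer hair cell function was maintained at the stimulus levels used.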